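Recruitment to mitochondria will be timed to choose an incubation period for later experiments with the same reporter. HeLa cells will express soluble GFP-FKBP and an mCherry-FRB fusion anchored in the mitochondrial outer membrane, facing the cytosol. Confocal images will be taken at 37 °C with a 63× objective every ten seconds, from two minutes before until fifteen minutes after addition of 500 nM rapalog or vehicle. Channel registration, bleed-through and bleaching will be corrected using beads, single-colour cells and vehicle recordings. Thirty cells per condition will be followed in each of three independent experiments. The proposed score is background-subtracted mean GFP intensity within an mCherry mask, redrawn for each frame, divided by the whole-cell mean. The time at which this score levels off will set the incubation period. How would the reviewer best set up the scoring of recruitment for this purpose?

What I need from this score is the time at which recruitment stops changing, so it can be useful without being an exact measure of the fraction bound. Mitochondria move, but redrawing the mask follows them, and drawing it from mCherry keeps the selection independent of the GFP being measured. The mask will include some cytosol, which compresses the rise without much affecting its timing. Dividing by the whole-cell mean takes care of overall brightness.

Binding does bring GFP close to mCherry, where energy transfer could dim it just as it accumulates. Could that flatten the curve early? Transfer between fluorescent proteins joined through binding domains is usually partial, whereas gathering a cytosolic protein onto mitochondria should concentrate it severalfold. Dimming also lowers the whole-cell denominator. With a roughly constant loss per bound molecule, each additional molecule recruited still raises the score. The curve may change somewhat in height and shape, but it levels off when binding does.

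An excess of a bridging drug can sometimes occupy its two partners separately and hinder their joining. Rapalogs, however, bind FRB much more strongly once bound to FKBP, so I do not expect that at 500 nM. Cells with abundant reporter might fill their mitochondrial anchors and retain cytosolic GFP, but that plateau is a real end to recruitment, and the later experiments use the same reporter.

Registration, bleed-through and bleaching already have suitable controls, and the vehicle recordings will show disturbances from adding liquid. Ten-second sampling is ample for choosing an incubation measured in minutes. I expect fifteen minutes to cover the rise, although only the traces can confirm that.

I am fairly confident that nothing here calls for a different measurement, and I would use the score as proposed. I would plot it for each cell, compare plateau times across the three experiments, and choose an incubation by which nearly all responding cells have levelled off in each.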